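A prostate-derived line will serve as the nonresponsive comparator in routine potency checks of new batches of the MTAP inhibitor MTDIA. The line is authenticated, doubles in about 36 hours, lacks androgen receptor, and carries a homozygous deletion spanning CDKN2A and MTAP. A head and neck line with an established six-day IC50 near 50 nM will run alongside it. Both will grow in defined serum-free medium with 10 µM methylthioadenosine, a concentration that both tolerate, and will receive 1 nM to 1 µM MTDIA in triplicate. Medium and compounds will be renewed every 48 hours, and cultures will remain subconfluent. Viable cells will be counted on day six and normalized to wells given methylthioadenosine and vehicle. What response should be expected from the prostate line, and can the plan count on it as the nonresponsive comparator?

MTDIA acts by preventing MTAP from breaking down methylthioadenosine. In a responsive cell, the accumulating metabolite interferes with processes such as PRMT5-dependent methylation, and salvage of adenine and methionine is lost. A homozygous deletion spanning MTAP leaves no enzyme to inhibit, so the drug should add nothing to the condition these prostate cells already live in. Authentication gives me reasonable confidence that the genotype belongs to the cells being tested. Their tissue of origin and lack of androgen receptor do not alter that reasoning.

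Could MTAP reach the wells from somewhere else? Serum can supply activity that clears methylthioadenosine, and inhibiting it could make even deleted cells appear to respond. This medium is defined and serum-free, so that route is closed. The deleted cells might also be especially sensitive to the added metabolite, but they are known to tolerate 10 µM. Because the reference wells receive the same amount, any modest slowing it causes will not be credited to MTDIA.

I also want a flat curve to mean something. Six days allows about four doublings, enough for growth inhibition to show, and subconfluent cultures will not have their differences hidden by crowding. Renewal every 48 hours limits depletion of compound and nutrients, while counting cells avoids mistaking a metabolic change for a change in number. An inactive batch would also give a flat curve, but the head and neck line would expose it, since the dose range comfortably brackets its IC50 of 50 nM. Toxicity through another target remains possible, although nothing here suggests it at 1 µM or below for such a tight-binding inhibitor.

I expect prostate cell counts to stay near 100 percent of control throughout the range, within ordinary counting variation, with no measurable IC50. I am confident enough in that to use the line as the nonresponsive comparator and run the plan unchanged.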